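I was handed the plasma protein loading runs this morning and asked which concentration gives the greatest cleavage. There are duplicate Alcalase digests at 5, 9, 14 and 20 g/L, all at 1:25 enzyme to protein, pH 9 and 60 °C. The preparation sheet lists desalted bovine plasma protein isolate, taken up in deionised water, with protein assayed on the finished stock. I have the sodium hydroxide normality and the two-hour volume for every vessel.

My first question is whether anything besides protein and enzyme changed across these vessels. With whole citrated plasma it would have, because salts and anticoagulant follow the protein through every dilution. Small solutes can leave even the thinnest digest about a third short, and I would then want the stock dialysed and reassayed before trusting the series.

But this stock is a desalted isolate in deionised water. The small solutes have already been taken out, and the protein was measured afterwards. I have no reason to dialyse it or request more runs.

I will go straight to the usual calculation. The percentage degree of hydrolysis is 100 × V × N / (m × 0.992 × 8.3), with V in millilitres, N the normality and m the grams of protein in the vessel. I will plot both duplicates against loading and treat any clear trend as a real loading effect. If one concentration stands above the rest by more than the scatter, I will recommend it. Otherwise I will report that these runs show no preference between 5 and 20 g/L.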